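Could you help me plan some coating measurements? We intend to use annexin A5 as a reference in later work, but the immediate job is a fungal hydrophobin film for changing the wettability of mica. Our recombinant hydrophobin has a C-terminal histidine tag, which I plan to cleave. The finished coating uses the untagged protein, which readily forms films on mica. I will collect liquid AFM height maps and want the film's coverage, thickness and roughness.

Go ahead with cleavage. Retaining a tag is useful when a protein assembles poorly on mica without it, as with Synechocystis CcmK1, whose tagged and cleaved preparations also differ in shape. Your untagged protein already forms a film, and that film on mica is the very thing you want to describe.

1. Cleave, remove the protease and uncut material, and confirm the product by mass spectrometry.
2. Coat freshly cleaved mica using the concentration, buffer, incubation and rinse intended for the finished coating. Prepare a buffer-only disc too.
3. Image at low force, sampling several separate fields on independently coated discs.
4. Level each image against exposed mica where available. Calculate coverage as coated area divided by total area.
5. Measure thickness at film edges. If the film is continuous, scrape a small window with the tip and rescan gently.
6. Calculate root-mean-square roughness within coated regions, keeping scan size and pixel spacing constant.

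Any influence of mica on the film is part of your product. Adsorb the untagged protein directly and report those three measurements.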